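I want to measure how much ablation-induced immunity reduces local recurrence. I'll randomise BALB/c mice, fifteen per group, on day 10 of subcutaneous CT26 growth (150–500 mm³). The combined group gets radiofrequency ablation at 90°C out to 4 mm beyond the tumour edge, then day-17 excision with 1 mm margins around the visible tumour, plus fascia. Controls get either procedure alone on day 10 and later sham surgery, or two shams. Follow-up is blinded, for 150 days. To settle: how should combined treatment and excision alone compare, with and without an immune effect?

Suppose we see fewer recurrences with combined treatment, credit immunity, and turn out to be wrong. What did our controls miss? Local recurrence comes from cells left around the tumour, so let's draw the treated boundaries. Excision alone clears 1 mm beyond the edge, whereas the combined group has been heated out to 4 mm. Cells in that extra 3 mm can be killed with no immune contribution. Around a tumour roughly 8 mm across, that is a substantial rim, exactly where residual cells are likeliest.

Could simple shrinkage also help the surgeon? Perhaps, but a smaller visible tumour still gets only a 1 mm margin, so the wider killing matters more. Our ablation-only group doesn't resolve this, because it retains any surviving core that surgery would remove. Shams reproduce neither effect.

We should therefore expect combined treatment to beat excision alone with or without immunity, provided excision leaves enough recurrences to compare. Immunity might widen the gap, but this design cannot say by how much. We should repeat both arms with and without T-cell depletion, matching the cleared margin and excision timing as closely as possible. The advantage lost on depletion estimates the T-cell contribution, and distant rechallenge can confirm systemic protection.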